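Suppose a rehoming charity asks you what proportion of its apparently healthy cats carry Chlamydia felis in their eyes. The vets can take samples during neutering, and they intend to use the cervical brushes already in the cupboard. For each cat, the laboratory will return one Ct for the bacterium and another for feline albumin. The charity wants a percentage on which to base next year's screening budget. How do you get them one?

You will divide positives by cats tested, of course. But this organism lives inside cells, so a negative means little if hardly any cells reached the tube.

Your first move, then, is to order small flocked swabs. I know the brush feels as though it must collect more. Yet from a healthy cat's conjunctiva, the soft swab delivers around five times the host DNA, anaesthesia notwithstanding. Scraping only loosens cells. You also need contact, retention and release, and those probably favour the swab.

Before the survey, check this in uninfected cats with quiet eyes. Toss a coin for which eye gets the swab, brush the other, extract identically and run albumin in duplicate with a standard curve. Subtract swab Ct from brush Ct within each cat, check normality and apply a paired t-test. Your fold gain is one plus the efficiency, all raised to the mean difference.

Will you find five times as many carriers? That doesn't follow. Host DNA is a proxy, and better detection has to be shown in infected cats. So report your percentage as PCR positivity, and name the device.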